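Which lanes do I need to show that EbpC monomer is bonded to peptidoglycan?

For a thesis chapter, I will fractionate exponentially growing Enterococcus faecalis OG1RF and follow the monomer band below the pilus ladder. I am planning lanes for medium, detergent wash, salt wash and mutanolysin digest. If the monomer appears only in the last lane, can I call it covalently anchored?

No. You also need those lanes from a strain with no sortases. In exponentially growing OG1RF ΔbpsΔsrtA, mostly monomeric EbpC is undetectable in the medium and mild washes, yet mutanolysin releases it. Your expected result therefore occurs even without the anchoring enzymes.

1. Grow the wild type and the double mutant side by side. This matters most, and a srtA deletion alone won't do because it leaves the pilus sortase active.
2. Save the medium and divide each pellet into four portions. Give one 0.5% SDS at 25 °C for 90 minutes, one 1 M LiCl at 42 °C for an hour, one buffer alone, and one mutanolysin in 0.5 M sucrose with protease inhibitors. Spin and keep the supernatants.
3. Blot all fractions from both strains together. Match the loading by cell equivalents, calculated as optical density times culture volume.
4. Probe a protein known to wash off, to confirm that the washes work, and a cytoplasmic marker to reveal lysis. Fix any lysis before reading the EbpC lanes.
5. Look for EbpC moving into the mutant's medium or washes. That supports sortase-dependent anchoring even when much remains in the digest. Follow your monomer separately from the ladder. Anything gently washed off intact cells, as unanchored polymers can be, was not covalently bound to the wall.

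Should the strains look alike and the chapter still require a covalent claim, first test whether the protein stays with purified walls after boiling in SDS. Direct proof takes chemical evidence, such as identifying the peptidoglycan-linked peptide by mass spectrometry.

Add the mutant now, and without a shift, describe the monomer as tightly cell-associated and released by wall digestion.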